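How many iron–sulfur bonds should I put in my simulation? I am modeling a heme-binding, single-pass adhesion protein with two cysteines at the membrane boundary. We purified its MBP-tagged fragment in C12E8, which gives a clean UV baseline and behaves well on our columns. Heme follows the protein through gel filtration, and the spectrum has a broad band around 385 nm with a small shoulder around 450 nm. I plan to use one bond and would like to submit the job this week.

The usual practice is to count ligands from a spectrum in one convenient detergent, but that can undercount them, because detergent can detach a thiolate without releasing heme. Your shoulder could be what remains of a two-thiolate site. Coelution cannot settle that question.

Hold the job and make a preparation in fresh Triton X-100, using 1% for solubilization and 0.1% thereafter. Carry some of the same membranes through your C12E8 procedure alongside it, and scan both against matched buffers. Triton obscures 280 nm, so you will need a separate protein assay, but the heme bands remain readable.

A split band at roughly 370 and 450 nm would favor two bonds. In that case, compare wild type and single-cysteine mutants in the detergent that preserves the split, check thiolate ligation by EPR, and report both detergents. If the spectra agree, one bond becomes more defensible, though the shoulder still needs explaining.

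This effect has little documentation, so Triton may change nothing. Treat native coordination, and whether the cysteines come from one subunit or two, as modeling assumptions.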